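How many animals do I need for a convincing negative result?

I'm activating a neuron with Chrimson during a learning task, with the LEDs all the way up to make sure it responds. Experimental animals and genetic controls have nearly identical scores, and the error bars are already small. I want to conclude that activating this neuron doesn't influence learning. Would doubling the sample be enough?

No sample size at that setting can support so broad a claim. Put the extra animals into lower light levels. Turning up the LEDs does not necessarily turn up the behavioral effect, which can peak in dim light, disappear in bright light or switch direction along the way.

Try 1, 5, 20 and 100 percent with identical pulse timing, and note the irradiance where the animals are. Give every level its own genetic controls, because light alone can change behavior differently at different intensities. Illuminate only the relevant part of the task, and check that the animals still move normally.

For each level, report experimental minus control with a confidence interval, adjusting for multiple comparisons. Test the genotype-by-dose interaction too, since one significant level and one nonsignificant level need not differ from each other. If something appears only at the edge of your range, extend the range, and repeat any hit with fresh animals.

Lost effects have been described in few cell types, and some neurons do need bright light. You have to test the range to learn which kind yours is.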